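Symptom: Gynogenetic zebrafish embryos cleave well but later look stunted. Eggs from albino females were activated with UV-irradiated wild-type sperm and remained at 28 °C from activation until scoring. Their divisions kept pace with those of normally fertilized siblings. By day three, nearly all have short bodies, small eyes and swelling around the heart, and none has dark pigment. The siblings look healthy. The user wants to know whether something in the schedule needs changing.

The likely cause is ordinary haploid syndrome. Scheduling becomes a suspect when eggs are heat-shocked to double their genomes, because heating outside the brief interval between pronuclear fusion and first prophase damages more of them. These embryos never left 28 °C, so there was no shock to mistime. With only the maternal chromosome set, they are expected to look this way. Confirm by counting 25 chromosomes in spreads. If haploids were intended, keep the schedule and score early traits as usual, before the embryos die within several days.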